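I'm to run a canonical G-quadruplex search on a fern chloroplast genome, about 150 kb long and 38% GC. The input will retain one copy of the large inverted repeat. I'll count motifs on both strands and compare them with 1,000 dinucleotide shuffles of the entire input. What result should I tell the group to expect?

Double-counting the inverted repeat is the familiar hazard, but only one copy goes in. I'm more interested in my use of one uniform reference for material that may vary. Any variation that boosts the score will pass for signal. Dopamine transporter scans suffer this way: after scaling to a standard template, a fixed sampling volume makes small-headed people appear to have higher binding.

For me, the variable is local guanine content. Chloroplast ribosomal RNA genes are relatively GC-rich, and chance motifs climb steeply with guanine. Blending everything should lower the expectation and could manufacture an excess.

I'll tell them that apparent enrichment is plausible but may not last. In low-GC bacteria it usually disappears once kilobase-scale G-rich patches are preserved, though I can only suspect that in chloroplasts. I'll check for elevated guanine-run density within 1 kb of the motifs, excluding the motifs themselves. Then I'll make 1,000 dinucleotide shuffles within 1-kb windows, kept in order, and report enrichment only if it holds against those.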